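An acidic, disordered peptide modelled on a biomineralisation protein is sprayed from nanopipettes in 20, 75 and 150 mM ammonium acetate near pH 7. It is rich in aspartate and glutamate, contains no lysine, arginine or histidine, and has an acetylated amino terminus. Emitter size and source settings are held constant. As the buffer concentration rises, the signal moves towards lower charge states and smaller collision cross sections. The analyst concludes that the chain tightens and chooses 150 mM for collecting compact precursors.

1. The usual approach is to use a fairly salty buffer to obtain compact ions. What is its flaw?

It backfires for disordered chains held together by attraction between oppositely charged regions. Raising ionic strength, even with ammonium acetate, screens the attraction and produces more extended, highly charged ions. Those chains call for a dilute buffer, near 20 mM.

2. Does that flaw affect this analyst's conclusion?

It does not, because the peptide has no positive groups. Its negative charges repel one another, and screening that repulsion lets the chain draw in. The analyst's reading is reasonable, and 150 mM is the sensible choice.

3. How should the work continue?

For each buffer, normalise every charge state's cross section distribution to unit area, weight it by its share of the signal, and sum. Compare the mean and compact fraction across replicates, reporting them as relative population shifts, since sprayed ions are not exact solution structures. Then isolate an intense, low-charge ion with compact mobility from the 150 mM sample.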